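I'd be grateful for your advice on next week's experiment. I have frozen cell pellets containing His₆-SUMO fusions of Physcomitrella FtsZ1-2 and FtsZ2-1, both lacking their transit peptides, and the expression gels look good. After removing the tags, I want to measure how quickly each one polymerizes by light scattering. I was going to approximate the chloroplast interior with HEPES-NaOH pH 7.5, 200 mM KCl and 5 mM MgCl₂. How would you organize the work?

Change your buffers before thawing those pellets. Near-neutral pH and raised KCl both drive these proteins out of solution, and the resulting aggregates scatter light too. The sodium from NaOH also inhibits them, so titrate everything with KOH.

Break the cells and purify in 50 mM glycine pH 9.5, 100 mM KCl, 1 mM MgCl₂ and 5% glycerol, adding 0.5 mM GDP for cleavage. Before dialysis, try a little of each isoform at pH 9.5 with 150 mM KCl and at pH 10.5 with 50 mM KCl. Their preferences are not well established, so centrifuge and measure what stays soluble.

Most importantly, measure polymerization in **37.5 mM glycine pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol**. Equilibrate 7.5 µM protein at 25 °C, start with 5 mM GTP, and read at 350 nm. A lag is normal, so wait it out without adding salt or acid. Check by negative staining that filaments appear only with GTP. Quote the pH alongside your rates, since they may not match those in the plant.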